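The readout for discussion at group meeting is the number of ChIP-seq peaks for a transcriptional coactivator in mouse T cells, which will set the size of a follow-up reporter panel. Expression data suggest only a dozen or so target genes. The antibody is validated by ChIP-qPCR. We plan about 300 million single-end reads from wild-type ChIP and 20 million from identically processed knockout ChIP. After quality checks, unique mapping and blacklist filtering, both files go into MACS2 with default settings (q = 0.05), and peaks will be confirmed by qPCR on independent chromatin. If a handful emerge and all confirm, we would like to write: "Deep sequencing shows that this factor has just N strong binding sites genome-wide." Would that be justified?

The sentence requires both that the reported peaks are real and that other strong sites would have been detected.

The first condition is well supported by the validated antibody, the knockout control, filtering and independent qPCR. However, confirming called peaks says nothing about missed ones. Nor do a dozen responsive genes limit the number of sites, since binding often has no measurable effect on expression.

The second condition rests on the 300 million reads, so it matters how MACS2 uses them. By default, it scales the larger sample down to the smaller. If similar fractions survive filtering and duplicate removal, the wild-type signal is divided by about 15 and tested as though it came from 20 million reads. The extra reads make the pileup smoother, but the Poisson test gives no credit for that precision.

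A rough estimate shows whether this matters. With 200 bp fragments and about two billion mappable bases, 300 million reads give a background coverage near 30, and 20 million give about 2. A fivefold enriched site would stand at 150 against 30 at full depth, which is overwhelmingly significant. After scaling, it stands at 10 against 2, giving p of about 5 × 10⁻⁵. When peaks are scarce, genome-wide correction demands something nearer 10⁻⁷ or below, so that site would be missed. Chance excesses in the sparse control can raise the local threshold further.

The word "strong" does not rescue the claim, because fivefold enrichment could be substantial for a coactivator crosslinked to DNA indirectly. A handful of peaks that all confirm is expected both if there are few sites and if only the tallest of many are detected. Scaling the control upwards would not resolve this, as it magnifies the control's sampling noise and invites false peaks.

The statement would therefore not be justified under this design, and the reporter panel could be undersized. The knockout should be sequenced to a usable depth comparable to the wild type, with enough library complexity to supply those reads after duplicate removal. Peaks should then be called before the panel is sized, and reported as "N sites were detected at q < 0.05", together with the effective depth.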